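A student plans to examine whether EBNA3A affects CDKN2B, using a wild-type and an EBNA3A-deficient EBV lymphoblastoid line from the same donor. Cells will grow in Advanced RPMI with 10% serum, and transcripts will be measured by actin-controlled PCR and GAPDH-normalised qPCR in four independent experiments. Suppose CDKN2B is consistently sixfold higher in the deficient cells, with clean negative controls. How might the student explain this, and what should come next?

I start with the size of the effect: sixfold is about 2.6 PCR cycles, against technical scatter of roughly 0.2 to 0.3 cycles. Could the references mislead? Actin can plateau in endpoint PCR and make unequal inputs look equal, but the number comes from qPCR, which is read before that plateau. GAPDH might fall in slower-growing cells, yet it would have to fall sixfold to explain everything. A shift of tens of percent is more plausible, and a large one would be obvious in the raw Cq values at equal RNA input.

Next I consider whether the faster culture could exhaust its medium. Lymphoblastoid cells double roughly every one to two days, so routinely fed cultures have little reason to starve. Crowding would also affect the faster wild-type line first and, if it induced this cell-cycle inhibitor, would shrink the difference.

I also notice that four experiments on one pair of lines establish reproducibility for that pair. Independently established lines can differ, and growth without EBNA3A may select unusual cells. However, the shared donor removes inherited differences, and a quirk would need to produce a large, stable change in the very gene chosen beforehand. That is possible, but I find it less likely than an EBNA3A effect, given that this protein is a transcriptional regulator that supports proliferation.

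I would have the student explain the result as evidence that EBNA3A, directly or indirectly, represses CDKN2B, limiting the CDK4/6 inhibitor p15 and potentially favouring G1 progression. Next should come restoring EBNA3A in the deficient line to see whether the transcript falls, and confirming the difference in another donor pair. Measuring p15 protein and cell-cycle distribution would test the consequence, while chromatin immunoprecipitation for EBNA3A and repressive histone marks at the locus would address the mechanism.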